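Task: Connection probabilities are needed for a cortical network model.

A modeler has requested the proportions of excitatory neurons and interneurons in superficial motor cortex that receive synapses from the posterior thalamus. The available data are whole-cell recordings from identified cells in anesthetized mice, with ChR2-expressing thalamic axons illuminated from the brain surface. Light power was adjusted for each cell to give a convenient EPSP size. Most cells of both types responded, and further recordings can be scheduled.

Diagnosis: The fraction responding includes cells excited through their neighbors, so it can overstate connectivity. The existing onset times cannot settle the matter, because dim light delays direct EPSPs until they resemble indirect ones.

Remedy: Collect new data under strong, fixed illumination, and calibrate with tetrodotoxin (TTX) alone. Slice protocols add 4-aminopyridine (4-AP) to rescue release, but in vivo direct EPSPs withstand TTX when the light is bright enough. There is no reason to apply that convulsant routinely.

1. Deliver about 20 mW in a spot about 400 µm across. Measure EPSP size and onset with 2 ms pulses, given singly and in short trains.
2. Put 1 mM TTX on the cortex. This is about a thousand times the slice concentration. The minimum effective dose is unknown, and less could leave deep cells firing and inflate your probabilities. Wait until current injection fails to trigger spikes.
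3. Replay the stimuli. Score persistent EPSPs as direct, and abolished ones as showing no detectable direct input.
4. In a subset, confirm afterward that topical 20 mM NBQX with 30 mM AP5 eliminates the remaining response. Check sections for opsin-positive cortical cell bodies, which could imitate thalamic input.
5. With around 15 cells tested, plot pre-drug latencies by outcome and set the best dividing line. Direct EPSPs should start within roughly 5 ms.
6. Apply that line to further drug-free recordings at the same light settings, or continue with TTX if the distributions overlap substantially. Where feasible, check that you recover an established connection pattern.
7. For each cell type, divide connected cells by all cells tested. Tell the modeler that weak contacts may have gone undetected.

Recalibrate for deeper layers, lower expression or reduced power. If a pathway known to be direct disappears in TTX, investigate illumination and expression first, and consider 4-AP only afterward.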